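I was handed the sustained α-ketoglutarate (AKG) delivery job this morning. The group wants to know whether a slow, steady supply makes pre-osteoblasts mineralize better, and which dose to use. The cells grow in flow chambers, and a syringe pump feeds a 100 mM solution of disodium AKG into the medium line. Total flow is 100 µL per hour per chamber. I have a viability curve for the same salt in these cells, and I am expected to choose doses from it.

Cells respond to everything a delivery system gives them, including whatever is released with the AKG. With AKG polyester particles, that means one diol per AKG, and the diol can decide the direction of the result. Particles made from 1,10-decanediol suppress differentiation, whereas those made from 1,8-octanediol promote it. A tolerance curve for dissolved material can also mislead there, possibly because engulfed particles concentrate the exposure.

Does any of that reach my experiment? My AKG is a dissolved sodium salt, and the pump sets its pace. Nothing releases a diol, and there are no particles to swallow. The viability curve describes the very form the cells will receive, so I can use it and run an ordinary dose response.

First, I'll choose three or four concentrations within the range that the curve shows is tolerated.

Second, I'll set the stock flow equal to the target concentration times total flow, divided by the stock concentration. If 1 mM is among my doses, that means 1 µL per hour of stock and 99 µL per hour of medium.

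Third, I'll sterile-filter the stock, replace it regularly and check the pH of the mixed medium. Measuring AKG at the chamber inlet will confirm that the pump delivers what I calculated.

Fourth, I'll run control chambers without AKG at the same total flow, since flow itself can affect bone cells. A sodium chloride control will match the extra sodium at the highest dose.

Fifth, I'll measure alkaline phosphatase at about one week, normalized to DNA, and mineral in separate chambers at about three weeks. I'll watch viability throughout and repeat with independent cultures.

Finally, I'll recommend the lowest concentration that reliably raises both readouts without costing cells. If none does, I can report that as the response to soluble AKG under these conditions. The group's plan is sound, and I'll prepare the stock tomorrow.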